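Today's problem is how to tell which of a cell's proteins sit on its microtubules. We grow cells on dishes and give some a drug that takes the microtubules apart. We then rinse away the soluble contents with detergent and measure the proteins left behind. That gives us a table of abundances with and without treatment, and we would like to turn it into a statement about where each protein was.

Look at where the protein is before you interpret its number. You need four images: vehicle and nocodazole, each before and after extraction. If the signal goes up, inspect the edge of the nucleus first.

Dynein shows you why. You would expect a microtubule motor to leave with its tracks. Yet tubulin falls while dynein rises, accompanied by dynactin, BICD2 and LIS1. Dynein moves to the nuclear envelope, much as it normally does in G2, and detergent leaves it there. Your number is what the surviving structures gained less what the microtubules lost. So dynein can serve neither as a loading standard nor as proof of depolymerisation.

Now for the bench work. Try 6 µM nocodazole for an hour and adjust by tubulin staining, accepting a few stubborn microtubules. Run vehicle alongside, plus 6 µM taxol for half an hour. Give the cells five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% each. Take up what remains in 8 M urea, and make sure nocodazole has reduced tubulin and EML4 or MAP4.

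To find new proteins, pool equal amounts of isotope-labelled residues and compute normalised log2(drug/vehicle) over your replicates. Starting from the most depleted by nocodazole, slide a ten-protein window down the ranking. Draw your line where microtubule annotations stop being enriched for ten windows in a row.

Falling suggests association, while rising, especially as a complex, suggests a change of address. Taxol enrichment is only a bonus, since taxol dislodges MAP4 and EB3. And failure to fall never rules out binding, because loosely held proteins rinse away.

Keep in mind that this extraction pattern comes from one human cell line, with the partners' destination partly inferred. Your cell type or cycle stage may behave differently, so blot for the increase and take those four pictures.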